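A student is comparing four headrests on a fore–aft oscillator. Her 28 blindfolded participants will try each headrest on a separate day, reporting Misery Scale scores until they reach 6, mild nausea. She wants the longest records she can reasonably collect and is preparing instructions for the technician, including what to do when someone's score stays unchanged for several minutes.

1. How many participants might retch or vomit?

Expect roughly a quarter over repeated visits: 28 × 0.25 = 7. Evidence is sparse, so she should check by piloting, with observation continuing after motion ends.

2. Does a long plateau ensure time to react at 6?

No. Scores only order symptoms, and vomiting can follow mild nausea within 30 seconds, however calm the preceding minutes.

3. What should her instructions say?

Either halt on first hearing 5 or more (4 for extra caution), which guarantees nothing, or retain 6 with vomiting covered in consent and cleanup plans.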